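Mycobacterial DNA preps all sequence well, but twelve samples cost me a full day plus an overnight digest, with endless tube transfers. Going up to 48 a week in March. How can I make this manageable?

I'd replace the overnight digest with bead beating and do a magnetic bead cleanup in a plate. Assuming you're using a CTAB-style prep for Illumina sequencing, that should get 48 samples done in about a day, with one or two transfers each.

1. Harvest cultures as they become ready, using a loopful of growth or the pellet from 1 to 2 mL of broth. Wash, resuspend in about 400 µL of low-EDTA TE, inactivate by your validated method and freeze until batch day.
2. Beat in screw-cap tubes with 0.1 mm zirconia or silica beads, starting with three 30 to 40 second bursts at 6 m/s and cooling between them. Prefilled tubes save a lot of time.
3. Spin for 10 minutes at full speed and move 100 µL of clear supernatant to a deep-well plate, avoiding the debris.
4. Add an equal volume of AMPure-type beads, bind for 5 to 10 minutes and wash twice on the magnet with fresh 80% ethanol. Dry briefly and elute in 30 to 50 µL of 10 mM Tris.
5. Quantify with a fluorescent dsDNA assay in a plate, including an extraction blank in every batch.

Before March, run twelve cultures through both methods and compare yield, coverage and SNP calls. Expect less DNA and shorter fragments, which is usually fine for short reads. If yield is too low, use more cells or beat longer, and if libraries are inhibited, repeat the cleanup. For TB, have any change to inactivation or sample volume validated locally, and keep bead beating in containment until then.

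If you already stock GenoLyse, pilot that too, with ten minutes at 95°C followed by ethanol precipitation and an equal-volume bead cleanup. It needs no digest or beater, and despite the alkali, TB liquid cultures can give enough usable DNA for Illumina DNA Prep. Include low-yield cultures, and check other species or library kits separately.

If you can borrow a KingFisher or Maxwell, automating the cleanup will save more hands-on time. Without a bead beater, you can also keep the overnight digest, which costs little labour, and replace just the solvent and precipitation steps with a 96-well column kit. Keep your current method for long reads.

Two runs of 24 are easier at first, and they fit most microcentrifuge rotors.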